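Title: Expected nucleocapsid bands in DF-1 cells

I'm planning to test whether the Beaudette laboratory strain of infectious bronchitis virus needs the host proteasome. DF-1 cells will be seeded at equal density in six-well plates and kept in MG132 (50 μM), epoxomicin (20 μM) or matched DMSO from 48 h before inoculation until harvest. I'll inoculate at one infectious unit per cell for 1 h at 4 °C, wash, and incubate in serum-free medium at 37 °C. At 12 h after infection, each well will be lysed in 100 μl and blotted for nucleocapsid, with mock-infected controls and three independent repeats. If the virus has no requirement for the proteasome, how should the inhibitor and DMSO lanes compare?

The obvious expectation is that a virus with no need for the proteasome would make equal amounts of nucleocapsid in all three conditions, with no band in the mock lanes. That assumes the treated cells are still there and able to make protein.

Could the inhibitors damage them enough to matter? Over a short exposure at a modest dose, many cultured cells cope reasonably well. Here, though, the 12 h infection follows 48 h of pretreatment, giving about 60 h in total. The doses are also high, since a few micromolar MG132 or less than one micromolar epoxomicin typically inhibits the proteasome strongly. Dividing cells such as DF-1 cannot tolerate that for days. They accumulate misfolded protein, suppress translation, stop cycling and undergo apoptosis, with the final serum-free period adding further stress.

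Most treated cells will probably be dead or detached before you inoculate, and the wash will remove many of them, while the DMSO cells will have had two days to grow. Lysing every well in 100 μl carries that difference straight onto the blot, so actin or tubulin should drop too. Loading equal protein would not rescue the comparison, because dying survivors are poor hosts. Agreement between the two inhibitors would not help either, as both kill by blocking the same essential machinery.

To ask your question, shorten pretreatment to about an hour and titrate each drug to the lowest dose that causes ubiquitinated proteins to accumulate. Confirm that cell number, viability and host protein synthesis remain close to the DMSO values in uninfected wells over the same period.

As planned, expect a clear nucleocapsid band with DMSO and faint or absent bands with both inhibitors, even if the virus has no requirement for the proteasome.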